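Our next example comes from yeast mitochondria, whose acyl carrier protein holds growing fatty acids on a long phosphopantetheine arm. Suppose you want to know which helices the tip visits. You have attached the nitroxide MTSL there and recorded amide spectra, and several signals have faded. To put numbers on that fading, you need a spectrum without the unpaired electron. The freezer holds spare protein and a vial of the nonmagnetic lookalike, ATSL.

Your best control is already in the magnet. Finish the paramagnetic measurements, give that tube fivefold excess ascorbate for two hours at 25 °C, check the pH, and record again once recovery stops. You have changed just one hydrogen atom. ATSL changes enough that a swinging arm can settle into two long-lived states. Your most informative peaks then split, although mass spectrometry sees one product, and dividing by half a peak makes the tip seem too distant. We know this from only one protein, so always count your control's peaks against holo.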